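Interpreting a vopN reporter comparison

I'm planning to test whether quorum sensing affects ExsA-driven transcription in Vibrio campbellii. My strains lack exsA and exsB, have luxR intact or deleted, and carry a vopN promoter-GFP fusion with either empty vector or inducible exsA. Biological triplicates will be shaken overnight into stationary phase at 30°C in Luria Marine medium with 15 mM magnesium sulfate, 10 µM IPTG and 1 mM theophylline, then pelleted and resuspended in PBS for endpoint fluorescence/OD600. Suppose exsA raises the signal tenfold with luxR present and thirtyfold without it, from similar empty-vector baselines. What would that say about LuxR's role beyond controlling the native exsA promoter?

Supplying exsA from an inducible construct bypasses LuxR's control of the native promoter. If that were LuxR's only contribution, induction should be similar in both backgrounds. Instead, it is threefold greater without LuxR.

Growth differences could alter accumulation of stable GFP, but would have to produce a threefold effect specifically in the exsA-expressing cells of one background. All cultures receive the same inducers, reach stationary phase and are normalised to density, and the similar empty-vector baselines argue against a general effect of the deletion on fluorescence. Secretion gene expression may impose some burden, but an effect this large is unlikely without conspicuously different final densities.

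The inducible construct could also produce more ExsA without LuxR. There is no particular reason to expect a threefold change from an IPTG- and theophylline-controlled cassette, although an ExsA immunoblot would help distinguish protein abundance from activity when pursuing the mechanism.

The result would support an additional repressive role for LuxR, reducing ExsA-driven vopN transcription about threefold independently of the native exsA promoter. It would not show that LuxR binds the vopN promoter. Because ExsC and ExsD remain present, a plausible route is repression of exsC, leaving more ExsD free to inhibit ExsA. Repeating the comparison without exsD would test this, since the difference should largely disappear if LuxR acts through that cascade.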